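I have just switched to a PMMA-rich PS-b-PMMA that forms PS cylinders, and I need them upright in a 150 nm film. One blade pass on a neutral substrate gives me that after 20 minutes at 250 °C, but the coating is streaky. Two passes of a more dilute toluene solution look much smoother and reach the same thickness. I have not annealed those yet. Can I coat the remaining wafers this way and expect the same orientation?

Hold back the remaining wafers, because PS cylinders that stand in one coat can lie flat in two. Each coat apparently orders before the boundary heals, and the resulting domains slow mixing enough to preserve that early choice.

First, measure thickness after each pass. Values near 75 and 150 nm suggest that the bottom coat survives. Next, anneal a single 75 nm coat and use its orientation as your starting prediction for each layer. Even a vertical result needs checking in the stack, since a buried boundary differs from a neutral substrate.

Then heat one-pass and two-pass 150 nm films, quenching below the glass transition at about 5, 60, 300 and 1200 seconds. Infiltrate the PMMA with metal oxide, remove the polymer and inspect cross-sections. Your cylinders will appear as channels, so look at their direction and whether they join. Lasting differences suggest kinetic trapping, even without a seam.

The evidence is only qualitative, so let these samples decide. If the channels lie flat, keep one pass and fix the streaks.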